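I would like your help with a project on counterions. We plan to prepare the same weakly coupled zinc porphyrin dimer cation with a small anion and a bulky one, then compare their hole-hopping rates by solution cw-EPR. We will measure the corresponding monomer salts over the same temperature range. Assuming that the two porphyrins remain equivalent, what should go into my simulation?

Your spectra arise as the hole switches between two sets of nuclei, averaging nitrogen and unresolved proton couplings alike. Nitrogen-only simulations can fit badly despite a good averaged room-temperature match. Neglected proton modulation is one candidate cause. Missing static proton broadening is another, and would also account for a poorly fitted monomer.

Obtain proton couplings from a spin-distribution model fitted to ENDOR, and exchange the five largest isotropic values alongside nitrogen. Refitting each monomer with these couplings is a reasonable way to fix residual widths. Compare the salts only where tumbling remains fast.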